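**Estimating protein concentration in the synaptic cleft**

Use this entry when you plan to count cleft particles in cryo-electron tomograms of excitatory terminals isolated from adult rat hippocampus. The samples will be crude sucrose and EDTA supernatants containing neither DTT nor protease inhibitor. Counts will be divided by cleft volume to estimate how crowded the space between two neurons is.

A concentration averaged over all terminals will partly reflect how they broke. In this preparation, clefts facing an open postsynaptic patch measure about 40 nm. Those facing a sealed compartment measure just over 30 nm, much like intact cultured synapses. For the same count and area, the wider cleft gives a concentration about a fifth lower.

1. Homogenize in ice-cold 0.32 M sucrose, 4 mM HEPES and 1 mM EDTA, pH 7.4. Keep this buffer constant so that it cannot confound the comparison.
2. Spin at 800 g for 10 minutes at 4°C to remove debris. Immediately mix the supernatant 1:1 with 10 nm gold bead solution, which supplies alignment markers, and freeze it on grids.
3. Image about fifty terminals per preparation, because open ones outnumber sealed ones by roughly four to one.
4. Record whether each postsynaptic membrane is open or sealed before counting anything. This is the essential step. A well-preserved postsynaptic density can accompany either spacing.
5. Measure about ten clefts per class between fixed membrane landmarks. Aim for three preparations to see whether a gap recurs. If open clefts are consistently several nanometers wider, their volumes must not stand for native ones. If there is no gap, assume no 30% excess.
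6. Calculate each particle concentration as c = N/(N_A × A × w), where N is the count, N_A is Avogadro's number, and area A times width w is expressed in liters. Also give N/A, which does not use width. Keep counts with their own class, since the classes might retain different adhesion molecules.
7. Measure intact synapses with those same landmarks, because a change affecting all isolated terminals would escape step 5.
8. Report both concentrations. Base the estimate of native crowding on sealed terminals if they match the intact synapses, and otherwise count in the intact synapses themselves.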